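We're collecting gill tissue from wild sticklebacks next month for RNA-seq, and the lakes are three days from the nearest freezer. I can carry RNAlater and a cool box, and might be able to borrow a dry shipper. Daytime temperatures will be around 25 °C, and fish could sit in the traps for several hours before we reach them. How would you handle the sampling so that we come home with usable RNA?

I'd use RNAlater and keep it cool. It is rated for about a week at 25 °C, so three days is comfortable. Trap time worries me more, because confinement and low oxygen change gill expression even when the RNA stays intact.

1. Prefill labelled 2 ml screw-cap tubes with 1.5 ml RNAlater, enough for at least ten volumes per sample.
2. Check traps every hour or so if possible. Otherwise, standardise soak time and time of day across lakes. Record both, plus water temperature, and exclude dead or moribund fish.
3. Euthanise fish individually by your approved method and submerge the same gill arches within about five minutes, separating them so the solution penetrates. Clean tools between fish.
4. Keep tubes near 4 °C for the first night if you can, then shaded in the cool box, away from hot vehicles.
5. Back home, store at -20 °C, or remove the liquid and store at -80 °C. Randomise lakes across extraction batches.

The dry shipper is better if you also want metabolites or expect delays approaching a week. Charge it fully, check its hold time, and use one preservation method throughout.

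Before leaving, rehearse on a few fish, hold the tubes at 25 °C for your longest expected delay, and check for a RIN of about 7 or higher.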